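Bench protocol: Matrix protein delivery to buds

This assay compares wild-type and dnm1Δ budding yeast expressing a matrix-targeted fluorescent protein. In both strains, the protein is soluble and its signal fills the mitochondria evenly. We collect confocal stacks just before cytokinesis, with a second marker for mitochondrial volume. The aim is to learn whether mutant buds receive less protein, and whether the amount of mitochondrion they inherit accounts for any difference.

1. Compare the existing strains directly. Tubular dnm1Δ fzo1Δ cells are needed when dnm1Δ nets concentrate aggregates and distort retention. This protein is soluble and evenly distributed, so that concern does not apply.
2. Subtract background and divide bud fluorescence by the mother-plus-bud total, to remove differences in expression.
3. Divide that fraction by the bud's share of mitochondrial volume. This normalization is valid because the signal tracks volume.
4. Report both values. A ratio near one means that inherited volume accounts for protein delivery.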